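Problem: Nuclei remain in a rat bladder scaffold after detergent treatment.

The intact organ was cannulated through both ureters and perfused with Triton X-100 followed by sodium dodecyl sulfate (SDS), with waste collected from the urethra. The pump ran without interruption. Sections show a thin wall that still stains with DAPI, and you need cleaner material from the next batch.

Most people first lengthen the SDS step. With this plumbing, that removes little extra DNA and can cost about half the remaining glycosaminoglycans. A bladder that empties only through its urethra fills up, and filling worsens both cell removal and matrix preservation. Stretching and slow clearance of released DNA are the suspected causes, though neither is confirmed.

Correct the drainage before changing the chemistry.

1. Cut the apex off the next bladder.
2. Pump through both ureters at 3 ml/min, letting fluid escape from the cut without backpressure. Clear or widen the hole if you see swelling or pooling.
3. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and deionized water for 24 hours.
4. Check DAPI staining, thickness, DNA, collagen and glycosaminoglycans against native tissue, expressing contents per dry weight.

Expect a near-native wall with a half to a third as much residual DNA as before. Only then adjust SDS to the shortest exposure that clears nuclei. If DNA still exceeds 50 ng/mg dry weight, consider a nuclease step.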